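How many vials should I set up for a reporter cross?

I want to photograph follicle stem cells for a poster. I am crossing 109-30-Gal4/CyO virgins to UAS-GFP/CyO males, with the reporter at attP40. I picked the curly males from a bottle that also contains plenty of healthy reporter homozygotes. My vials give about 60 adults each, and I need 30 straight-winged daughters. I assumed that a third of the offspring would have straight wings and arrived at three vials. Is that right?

Yes, one third is the right expectation for this cross.

That ratio breaks down when a driver disrupts its host gene and the other parent supplies a lethal allele of the same gene. Your driver can do this. The 109-30-Gal4 insertion lies in *sickie* (*sick*) and fails to complement the lethal allele sick^NP0608, so crossing it to sick^NP0608/CyO gives essentially no straight-winged adults.

Your reporter, however, sits at attP40, well away from *sick*, and its healthy homozygotes show that the chromosome carries no recessive lethal. The daughters you want will receive a working copy of *sick* from their fathers, so the ordinary calculation applies.

CyO homozygotes die, leaving three equally likely classes, of which only driver/reporter has straight wings. Half of that class is female. Each vial should therefore give 60 × 1/3 × 1/2 = 10 useful flies, and three vials will give 30 on average. Set up a fourth to cover chance variation, collect the straight-winged daughters, and take your pictures.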